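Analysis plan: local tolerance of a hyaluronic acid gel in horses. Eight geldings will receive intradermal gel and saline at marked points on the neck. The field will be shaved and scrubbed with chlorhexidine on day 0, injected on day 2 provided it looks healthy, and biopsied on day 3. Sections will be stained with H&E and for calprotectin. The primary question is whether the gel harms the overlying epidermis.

We will not assume that saline sites are intact. Shaved, scrubbed horse skin can carry microscopic ulcers and perivascular inflammation days later despite looking healthy, which could conceal gel injury.

Because the epidermis is our endpoint, the schedule is amended to gentle clipping before injection, with shaving immediately before biopsy. This remedy is untested, and scrubbing may itself contribute, so pilot biopsies will check it first. All injection sites will receive identical preparation and local anaesthetic. We will also sample prepared but uninjected skin and untouched skin, and add horses given only vehicle, since systemic responses could affect saline sites.

A blinded reader will score epidermis, papillary dermis and reticular dermis separately. Calprotectin-positive myeloid cells will be averaged over five random fields per dermal layer, excluding epidermis and hair sheaths, and compared within horses.

Ulceration will be attributed to the gel only where it exceeds that in prepared controls. If those controls are ulcerated and gel sites match them, epidermal tolerance will be reported as unresolved.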